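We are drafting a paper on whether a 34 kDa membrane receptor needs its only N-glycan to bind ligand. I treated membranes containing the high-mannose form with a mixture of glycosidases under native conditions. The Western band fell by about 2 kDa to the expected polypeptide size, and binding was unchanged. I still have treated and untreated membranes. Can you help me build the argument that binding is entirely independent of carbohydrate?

Written now, the paper could call carbohydrate dispensable when the innermost sugar is still attached and supporting the binding site. A drop of about 2 kDa fits either extensive trimming or total removal.

Your blot may be able to separate these. Denature some untreated membranes and completely digest one aliquot with Endo H, leaving one GlcNAc, and another with PNGase F, leaving none. Add nonionic detergent before PNGase F. Despite weighing only 203 Da, that GlcNAc can hold a receptor this small visibly higher.

Load Endo H, PNGase F and your binding sample in neighboring lanes, lightly and evenly. Support for this resolution is thin, so require a repeatable gap between the first two. Given that gap, a match to PNGase F supports your claim, while a higher band suggests that sugar remains. Redigesting your sample with PNGase F can confirm leftover glycan, but will miss a lone GlcNAc.

Without a gap, claim only that binding survives extensive trimming until mass spectrometry shows what is left.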